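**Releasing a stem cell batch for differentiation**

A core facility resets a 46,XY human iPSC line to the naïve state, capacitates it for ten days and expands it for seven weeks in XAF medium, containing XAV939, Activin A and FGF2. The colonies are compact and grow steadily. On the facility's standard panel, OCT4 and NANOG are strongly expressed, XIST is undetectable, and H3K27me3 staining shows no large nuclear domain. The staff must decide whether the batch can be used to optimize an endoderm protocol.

A hurried report would call this batch eroded and have it discarded for no reason. Erosion is the decay of silencing on an inactive X chromosome. It matters in reset and capacitated female cells, where limited evidence favors expansion in E8 because XIST is lost sooner in XAF. In those cells, the disappearance of both XIST clouds and H3K27me3 domains is the warning sign.

This line, however, is 46,XY. Its only X is active, so there is no inactive X to preserve. Absent XIST and the lack of a large H3K27me3 domain are normal findings, and neither justifies changing the medium. The batch goes through the ordinary release procedure.

1. Keep the cells in XAF, feed them daily and passage them before they become crowded.
2. Confirm their identity against the parental line by short tandem repeat profiling, and test for mycoplasma.
3. Obtain a current karyotype, since resetting and extended culture can select abnormal cells.
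4. Stain for OCT4 and NANOG to confirm that expression is widespread across the colonies.
5. Run a small endoderm differentiation, and score SOX17 and FOXA2 against the facility's usual acceptance criteria.
6. Freeze a working bank, recording the passage number, medium and resetting history.
7. Release the batch if these checks pass, and enter the XIST and H3K27me3 findings as expected for a male line.

The resetting history belongs on the release form because resetting erases most imprints in either sex, and capacitation does not restore them. A later project that requires intact imprinting will need cells that have not taken this route. Routine optimization of an endoderm protocol can proceed with the present batch.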